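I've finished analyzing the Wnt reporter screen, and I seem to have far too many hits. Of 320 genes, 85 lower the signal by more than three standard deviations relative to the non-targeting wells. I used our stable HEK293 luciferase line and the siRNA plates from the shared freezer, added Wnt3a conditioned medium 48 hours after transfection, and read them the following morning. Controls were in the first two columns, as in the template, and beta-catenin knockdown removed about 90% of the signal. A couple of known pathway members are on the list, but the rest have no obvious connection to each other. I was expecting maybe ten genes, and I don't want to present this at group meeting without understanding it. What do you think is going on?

I suspect your non-targeting wells are giving you a misleading baseline, most likely through plate position. With all the controls in the first two columns, evaporation, dispensing order or signal decay during reading can make everything else look low. Your beta-catenin result shows that transfection worked, but such a large effect would survive that bias.

Plot the raw values as plate heat maps, then compare each plate's sample median with its non-targeting wells. A gradient, or hits concentrated in certain rows or columns, points to position. A sharp step at column three suggests instead that your non-targeting siRNA reads high, or that the freezer library differs from your controls in concentration or chemistry. Very tight controls can also make a trivial drop exceed three standard deviations, so check the effect sizes.

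If the low wells are scattered and most samples match the controls, the likelier cause is cell loss or a general drop in expression, which luciferase alone can't distinguish from Wnt inhibition. Seed-based off-target effects will probably account for some too.

For now, rescore using each plate's sample median and median absolute deviation, or B scores if there are row and column trends. I'd shortlist genes with a robust z below minus three and at least a 50% reduction. This assumes most genes are inactive, so it won't suit a library chosen for Wnt links.

Then run one plate with the same non-targeting siRNA throughout to test position directly, letting it reach room temperature before reading. Retest the shortlist, or all 85 if rescoring is unclear, in shuffled positions with two or three different non-targeting controls scattered among them. Add a viability readout and a constitutive luciferase counterscreen, and confirm survivors with independent siRNAs and AXIN2 qPCR.

For group meeting, show the heat maps and both rankings, noting whether your known pathway members stay on the list.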